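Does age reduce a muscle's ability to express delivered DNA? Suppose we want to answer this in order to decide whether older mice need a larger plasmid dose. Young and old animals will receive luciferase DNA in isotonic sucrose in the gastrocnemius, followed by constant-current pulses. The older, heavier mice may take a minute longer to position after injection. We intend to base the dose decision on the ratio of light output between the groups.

Light output reflects delivery as well as age. At fixed geometry, the delivering field is proportional to voltage, and V = I/G, where I is current and G is conductance. Sucrose lowers G only briefly, so at fixed I the field weakens with waiting. In mouse gastrocnemius, a minute's delay roughly halves expression, probably for this reason. Hence the measured old-to-young ratio would be about half the true ratio, exaggerating any need for more DNA. Position every mouse and ready the stimulator before insertion, pulse immediately after injecting, and base the dose on that ratio.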